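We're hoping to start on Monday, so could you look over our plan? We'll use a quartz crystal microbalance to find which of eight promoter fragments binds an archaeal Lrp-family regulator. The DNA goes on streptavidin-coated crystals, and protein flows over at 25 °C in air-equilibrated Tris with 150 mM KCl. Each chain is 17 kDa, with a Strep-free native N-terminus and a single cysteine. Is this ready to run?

One thing I'd examine is the pairing of a weighing instrument with subunits that can form new bonds to each other. A balance can't distinguish many well-placed molecules from a few loosely placed chains of them, so linking can make poor targets look good.

Your cysteine could form such bonds in aerated buffer. A MarR repressor with one cysteine per monomer can, once oxidized, give strong SPR signals across a whole set of tiled probes, probably because it forms disulfide-linked multimers. I can't say that your regulator does this, especially as Lrp proteins also assemble noncovalently. But if it does, all eight fragments could score as positive and conceal the real site.

I'd change the plan before Monday. Add fresh 1 mM DTT to the flowing buffer and protein dilutions, settle the baseline in that buffer, and include an unrelated fragment. Also compare reduced, untreated and peroxide-treated protein on a nonreducing gel, where disulfide-linked species should disappear on reduction. If every fragment responds, repeat with pre-reduced protein and everything else held constant. Only when you've excluded oxidation should you lower the concentration, raise the salt or add competitor.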